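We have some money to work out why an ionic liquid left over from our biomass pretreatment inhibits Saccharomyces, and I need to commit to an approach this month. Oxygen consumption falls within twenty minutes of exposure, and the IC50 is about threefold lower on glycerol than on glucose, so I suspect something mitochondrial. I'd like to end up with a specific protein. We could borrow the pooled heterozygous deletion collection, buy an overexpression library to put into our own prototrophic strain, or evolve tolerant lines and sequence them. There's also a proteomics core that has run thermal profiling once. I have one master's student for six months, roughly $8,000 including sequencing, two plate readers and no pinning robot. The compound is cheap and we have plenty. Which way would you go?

I'd evolve tolerant lines on glycerol, which is cheap, selects for respiration and can reveal target mutations.

1. Passage 12 populations for six to eight weeks, starting near the IC50 and raising the dose. Include two untreated controls, and start half from a pdr1 pdr3 deletion to limit efflux mutants.
2. Sequence the parents and about 24 clones, allowing $3,000, and look for genes hit independently.
3. Rebuild the best mutations and test growth and oxygen consumption.

First, compare matched salts to identify the toxic ion. Lipophilic cations can disrupt mitochondrial membranes, so there may be no single protein target.

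If you recover only transport mutants, use the heterozygous pool on glycerol. Overexpression is better for engineering tolerance, and I'd save thermal profiling for testing a candidate. If you overexpress a mitochondrial candidate, try Hap1-defective BY4741 alongside your strain, since its mildly weakened mitochondria might reveal a rescue that a robust host hides.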